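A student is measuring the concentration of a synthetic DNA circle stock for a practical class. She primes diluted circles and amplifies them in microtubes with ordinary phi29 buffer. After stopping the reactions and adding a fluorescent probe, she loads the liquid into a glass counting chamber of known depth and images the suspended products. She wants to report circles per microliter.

**1. When does the usual practice of amplifying in ordinary buffer miscount circles?**
It fails when products grow on streptavidin-coated glass, spreading into dim, many-peaked shapes that are overlooked or split. Those reactions need 15% PEG 4000.

**2. Does that apply here?**
No. Her products finish growing in solution before meeting any glass. PEG appears unhelpful in solution, though evidence is sparse.

**3. How should she proceed?**
She should keep her buffer, divide the count by the imaged volume and multiply by the dilution factor, checking recovery against a known standard.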